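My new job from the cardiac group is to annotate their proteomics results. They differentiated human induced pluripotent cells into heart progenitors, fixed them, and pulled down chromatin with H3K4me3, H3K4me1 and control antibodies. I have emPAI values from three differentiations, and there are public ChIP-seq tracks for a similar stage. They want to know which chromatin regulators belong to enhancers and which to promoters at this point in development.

The arithmetic is easy enough. I will average the batches, keep anything at least fivefold over control, and pencil in a call from the H3K4me3/H3K4me1 ratio.

But what does that ratio measure? It summarizes the marks on all the chromatin under a protein, wherever its peak summits happen to be. These progenitors should have Polycomb spread around the silenced promoters of other lineages, and both marks could be low there. I would then get near ties, with EZH2, SUZ12, JARID2 and MTF2 probably edging toward H3K4me1. The group might conclude that PRC2 has moved to cardiac enhancers.

So I will flag every PRC1 and PRC2 member by identity, even those landing on the promoter side. Their enhancer calls will read "possibly around repressed promoters." Three matching differentiations would not reassure me, since each samples the same domains.

I am extrapolating from one mouse stem cell line, so I need to check. I will correlate binned ChIP-seq signal with each mark, inspect full domains with several kilobases of flank, and use the margins of wrong calls to decide which other proteins are ambiguous.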